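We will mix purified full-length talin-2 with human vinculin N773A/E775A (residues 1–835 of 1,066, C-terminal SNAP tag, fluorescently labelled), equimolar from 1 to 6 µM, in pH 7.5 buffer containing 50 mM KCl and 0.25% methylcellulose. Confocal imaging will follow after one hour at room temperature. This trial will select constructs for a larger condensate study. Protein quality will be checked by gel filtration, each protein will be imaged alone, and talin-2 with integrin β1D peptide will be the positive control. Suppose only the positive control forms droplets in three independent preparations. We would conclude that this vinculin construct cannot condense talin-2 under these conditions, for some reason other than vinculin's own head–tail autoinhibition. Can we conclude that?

The proposed conclusion rests on an absence of droplets, so it matters both whether that absence would be real and whether autoinhibition could still explain it.

Confocal imaging registers locally concentrated material large enough to resolve. Unsuitable buffer, poor talin or failed imaging could all give an empty field, but the integrin control would show that this talin can condense and that droplets can be seen. Droplets driven by vinculin binding should contain the labelled vinculin and be visible. Clusters below optical resolution, or droplets needing more time or protein, could be missed, but the claim concerns condensation under the stated conditions. Gel filtration and three independent preparations make gross aggregation or one bad batch unlikely.

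The next concern is whether N773A/E775A opens vinculin fully. In the full-length protein, these substitutions weaken one head–tail contact while leaving others, so residual autoinhibition would be a serious alternative. This construct, however, ends at residue 835, and the tail begins near residue 880. There is no tail to bind the head, either within one molecule or between molecules, so the strength of the mutations is immaterial.

Other causes of failure remain possible. Talin-2 may stay closed and keep its vinculin-binding sites buried, the missing linker and tail may be needed for crosslinking, or the SNAP tag or dye may interfere. Each is a reason other than vinculin's own head–tail autoinhibition, and each is compatible with a statement about this particular construct. They would matter for a claim about activated full-length vinculin, but the authors make no such claim, and selecting constructs does not require distinguishing among them.

The conclusion would be justified as worded, and the trial should go ahead as planned.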